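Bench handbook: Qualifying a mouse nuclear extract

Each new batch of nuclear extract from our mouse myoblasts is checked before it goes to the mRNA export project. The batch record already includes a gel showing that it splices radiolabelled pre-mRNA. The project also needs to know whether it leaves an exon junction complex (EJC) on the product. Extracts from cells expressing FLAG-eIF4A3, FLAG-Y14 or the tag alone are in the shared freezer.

1. Prepare normal and 3′ splice-site mutant substrates, each with a full or 15-nucleotide first exon. Short exons lack the deposition site.
2. Splice for two hours with each FLAG extract present, because these subunits barely exchange later.
3. Immunoprecipitate half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Alone, this overstates deposition by retaining eIF4A3 that was merely recruited.
4. **For the other half, include 1% Empigen BB during binding and every wash.** It strips the loose association, while clamped eIF4A3–MAGOH–Y14 survives without crosslinking. Even Y14, which holds RNA indirectly, recovers mRNA.
5. Digest with proteinase K and run the extracted RNA beside 12% input. Calculate recovery as 0.12 × (pulldown − tag-only)/input, comparing halves to reveal losses.
6. Accept the batch if both baits retain normal mRNA in Empigen while short-exon RNAs stay near background.

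This pattern rests on qualitative evidence from one substrate family in human extracts, so run human extract alongside initially.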